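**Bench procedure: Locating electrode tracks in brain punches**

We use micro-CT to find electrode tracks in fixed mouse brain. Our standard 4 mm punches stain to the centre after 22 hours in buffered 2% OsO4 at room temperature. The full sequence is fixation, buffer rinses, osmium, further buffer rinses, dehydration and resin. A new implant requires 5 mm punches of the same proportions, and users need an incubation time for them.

Osmium is the only staining bath in this sequence, so the timing question concerns penetration alone. Thick samples need extra care when a separate potassium ferrocyanide bath follows. That reagent can remove osmium from the surface inward and, over very long periods at room temperature, disintegrate tissue. It calls for a validated protocol or its own duration series, judged at edge and core by electron microscopy. These punches never meet ferrocyanide, so ordinary square-law scaling is appropriate.

1. **Measure the distance from the centre to the nearest surface.** This is how far the stain must travel. It rises from 2 mm in the standard punch to 2.5 mm in the new one.
2. **Calculate the time with t₂ = t₁(x₂/x₁)².** Here t is time and x is that distance, giving 22 × (2.5/2)², or about 34 hours. Scaling in direct proportion to size would allow too little time, because the stain advances more slowly as it goes deeper.
3. **Keep the usual conditions.** Use buffered 2% OsO4 at room temperature and the same ratio of solution to tissue, since the estimate assumes that only size has changed. Work with sealed vials in a fume hood, because osmium tetroxide is volatile and toxic.
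4. **Check the first punch at about 34 hours.** Scan it or halve a spare, since the formula is approximate. If an unstained centre remains, extend the incubation and look again.
5. **Rinse, dehydrate and embed in the normal order.** Allow enough time for solvent and resin to exchange through the larger piece, so that its middle cures properly.
6. **Record the confirmed time and process the batch.** Later punches of the same size and fixation can use that schedule, as there is no second staining bath to optimise.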